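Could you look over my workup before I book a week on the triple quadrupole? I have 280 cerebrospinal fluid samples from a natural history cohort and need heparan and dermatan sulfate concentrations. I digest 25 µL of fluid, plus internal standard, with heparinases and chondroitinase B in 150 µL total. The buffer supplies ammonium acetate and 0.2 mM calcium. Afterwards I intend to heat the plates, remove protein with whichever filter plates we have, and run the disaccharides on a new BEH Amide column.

What catches my eye is the calcium going onto that column for a whole week. Heating stops your enzymes and filtering removes them, but dissolved calcium stays in the sample. Even near 0.1 mM, such digests can reportedly spoil BEH Amide separation quickly, and overlapping isomers can then read too high. You need EDTA for the column's sake.

1. Choose 30 kDa regenerated cellulose plates. Polyethersulfone and polypropylene ones can shed PEG-like material. Run water and acetonitrile through a well and look for peaks 44 Da apart.
2. Estimate total calcium as the buffer concentration plus the diluted specimen contribution. With roughly 1.2 mM in the fluid, yours is 0.2 + 1.2 × 25/150 = 0.4 mM. A 2.5 mM dose of EDTA covers that and the magnesium.
3. When digestion is complete, add 7.9 µL of 50 mM EDTA to every well, including standards and blanks. Adding it sooner would deprive the enzymes of calcium.
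4. Seal the plates and hold them at 95 °C for 10 minutes.
5. Spin for 5 minutes at about 3,400 × g, then filter the supernatants using the same settings.
6. Combine each filtrate 1:1 with acetonitrile in a glass insert.
7. Inject processed, pooled fluid until the new column gives a steady separation. A fast gradient may take dozens of injections.
8. Repeat a pooled control all week, watching retention, peak width and the resolution between isomers.

The support for this is limited to one laboratory's experience. Calcium's role is inferred, and the dose has not been optimized. Still, don't drop EDTA for fear of ion suppression, because low ng/mL measurements remain achievable. Compare your signals with and without it on a spare column. If the loss matters, send its elution window to waste or use less while keeping an excess.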